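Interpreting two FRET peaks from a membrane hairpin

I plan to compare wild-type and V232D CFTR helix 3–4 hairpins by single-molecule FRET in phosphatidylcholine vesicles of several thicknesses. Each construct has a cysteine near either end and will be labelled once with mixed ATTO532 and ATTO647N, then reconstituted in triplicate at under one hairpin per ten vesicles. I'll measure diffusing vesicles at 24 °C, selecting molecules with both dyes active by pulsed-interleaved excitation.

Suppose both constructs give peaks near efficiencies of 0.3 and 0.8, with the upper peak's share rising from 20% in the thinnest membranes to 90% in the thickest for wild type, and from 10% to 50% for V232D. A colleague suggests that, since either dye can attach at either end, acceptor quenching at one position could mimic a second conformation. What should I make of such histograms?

The efficiency you measure is the acceptor's share of the photons after donor excitation, so it responds to dye brightness as well as distance. Your colleague's mechanism is therefore possible, and pulsed-interleaved excitation would not necessarily reject a dim but active acceptor. However, making a true efficiency of 0.8 look like 0.3 means lowering the acceptor-to-donor ratio from 4 to about 0.43, which requires roughly ninefold quenching.

Consider what you would see if there were only one conformation. The two peaks would be the two labelling orientations, whose proportions are fixed when you label, probably near half and half. Every membrane receives the same stock, so thickness might move the quenched peak, but it should not transfer molecules between two stationary peaks. Even if quenching switched on and off with thickness, it could affect only the susceptible orientation. Your wild-type swing involves 70% of the molecules, so it would need strongly skewed labelling as well as severe, thickness-dependent quenching. That combination is unlikely, and your data will test it directly: a ninefold dimmer acceptor would give the low-efficiency peak much weaker emission under direct excitation and a clearly shifted stoichiometry.

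Vesicles carrying two hairpins could also distort the histogram. At your loading, random incorporation puts more than one hairpin in at most about 5% of occupied vesicles, far too few to explain these changes.

I would read the histograms as an equilibrium between open and compact hairpins, with thicker bilayers favouring the compact form and V232D favouring the open one. Taking the peak shares as populations, the compact-to-open ratio rises from 0.25 to 9 for wild type and from 0.11 to 1 for V232D. The mutation thus costs roughly 0.5 kcal/mol in the thinnest membranes and 1.3 kcal/mol in the thickest. Labelling orientation is not a credible explanation for that pattern.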